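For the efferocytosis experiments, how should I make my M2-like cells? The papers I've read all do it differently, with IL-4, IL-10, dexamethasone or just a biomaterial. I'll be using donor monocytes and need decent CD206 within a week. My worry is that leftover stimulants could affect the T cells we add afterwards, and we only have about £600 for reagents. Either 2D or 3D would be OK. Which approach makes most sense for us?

I'd use M-CSF followed by dexamethasone, in 2D. Dexamethasone is cheap, raises CD206 and CD163, and strongly promotes MerTK-dependent efferocytosis. It does suppress T cells, but a monolayer is easy to wash, whereas gels retain stimulants and hinder cell contact.

1. Seed about 100,000 monocytes per well in a 96-well plate, in RPMI with 10% heat-inactivated FBS and 25 to 50 ng/mL M-CSF. Feed on day 3.
2. On day 4, add 100 nM dexamethasone for 48 hours, keeping some wells on M-CSF alone.
3. On day 6, wash three times with warm medium, rest overnight without stimulants and wash again.
4. On day 7, check CD206 and ideally MerTK in spare wells, so that you know the phenotype survived the rest.
5. Add labelled apoptotic cells at about five per macrophage for 60 to 90 minutes. Keep serum present, because MerTK needs protein S or Gas6, and use cytochalasin D in separate wells to distinguish binding from uptake. Wash away uneaten cells before adding T cells.

To check carryover, put the final wash onto CD3/CD28-stimulated T cells and compare proliferation with fresh medium. If it is suppressed, wash more or drop to 10 nM. Also include macrophages given no apoptotic cells, since dexamethasone-treated macrophages are themselves weak T cell stimulators.

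If high CD206 matters most, use IL-4 at 20 ng/mL instead, accepting lower MerTK. IL-10 at 20 to 50 ng/mL is the best steroid-free option for efferocytosis, although it costs more and also affects T cells. M-CSF alone often gives adequate CD206 and uptake, so if those control wells perform well, use them and your carryover worry largely disappears. I'd skip biomaterials here. Phosphorylated nanocellulose at about 0.5% can induce CD206 in six days without cytokines, but the cells lack CD163, would need validating for efferocytosis and secrete extra IL-1β, which could itself affect your T cells.

Allow roughly £250 for M-CSF, £50 for dexamethasone and the rest for a CD206 antibody and target-cell dye, borrowing anti-MerTK if you can. Enriching monocytes by adherence saves buying beads.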